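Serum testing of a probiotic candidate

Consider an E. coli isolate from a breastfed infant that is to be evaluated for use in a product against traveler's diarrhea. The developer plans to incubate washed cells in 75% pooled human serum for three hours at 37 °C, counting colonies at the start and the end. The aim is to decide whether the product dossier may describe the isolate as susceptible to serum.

Prepare the inoculum both in LB and in M9 containing 0.5% glucose and 1 mM thiamine, shaking each culture for 24 hours at 37 °C. The customary LB culture can conceal resistance. E. coli Nissle 1917 dies in human serum when it comes from LB but multiplies when it comes from M9 glucose, and it also resists when taken directly from the feces of mono-colonized mice. Include Nissle from both media as a control. If the isolate survives after either medium, the dossier should describe it as potentially serum resistant.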